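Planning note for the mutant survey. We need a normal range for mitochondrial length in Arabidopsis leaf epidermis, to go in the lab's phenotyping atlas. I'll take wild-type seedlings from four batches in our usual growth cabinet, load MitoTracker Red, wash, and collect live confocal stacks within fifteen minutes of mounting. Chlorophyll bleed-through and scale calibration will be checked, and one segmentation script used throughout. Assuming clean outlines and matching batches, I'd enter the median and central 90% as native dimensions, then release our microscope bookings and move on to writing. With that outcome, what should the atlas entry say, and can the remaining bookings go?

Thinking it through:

I need to separate a repeatable measurement from a native one. Calibration, the bleed-through check and clean outlines deal with most measurement errors, and four matching batches would show reproducibility. Optical blur enlarges the smallest mitochondria somewhat, but that is tolerable for comparisons on the same microscope. Prolonged time under a coverslip can cause hypoxia and change mitochondrial shape, although the fifteen-minute limit makes that a smaller concern.

That clock only starts at mounting, though. By then every seedling has been lifted, immersed in dye, washed and handled. Plant mitochondria divide and fuse within minutes, and their shape responds to injury, oxygen supply and oxidative stress. MitoTracker Red also depends on membrane potential for uptake and can disturb the organelles it labels. Any resulting shift would occur in all four batches, and fragmented mitochondria would still give beautifully clean outlines. None of my planned checks could detect it.

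Does this matter for a mutant survey? Identically treated plants can still be compared, but calling the range native claims more than that. If preparation shortens the mitochondria, a gently imaged normal plant could later be scored as elongated. I regard a preparation effect as a real possibility, though I am unsure of its size or even its direction.

The entry should give the median and central 90% as apparent lengths in MitoTracker-stained, mounted wild-type epidermis, with the cell type, age, growth conditions and timing stated. I would keep one or two bookings to image intact seedlings carrying a matrix-targeted fluorescent protein, first with minimal handling and no coverslip pressure, then after the full staining routine. If the distributions agree, I can reasonably describe the range as representative of undisturbed cells. The other bookings can go, and the writing can start now.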